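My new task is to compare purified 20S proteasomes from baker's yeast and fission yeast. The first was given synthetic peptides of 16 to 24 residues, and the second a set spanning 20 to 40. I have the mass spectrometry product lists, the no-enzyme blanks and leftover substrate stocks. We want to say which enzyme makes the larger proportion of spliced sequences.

I should compare the yeasts separately for products retaining a substrate end and for internal products. The former tend to be about half spliced and the latter roughly one eighth, though I must check that in yeast. Shorter substrates offer fewer pairings but proportionally more end products, so baker's yeast could lead through substrate choice alone.

Before counting, I'll screen the stocks for synthesis errors and reject products carrying the same junctions. Their digested pieces can mimic splicing without appearing in blanks. Any product central to our claim must reappear with independently made substrate.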